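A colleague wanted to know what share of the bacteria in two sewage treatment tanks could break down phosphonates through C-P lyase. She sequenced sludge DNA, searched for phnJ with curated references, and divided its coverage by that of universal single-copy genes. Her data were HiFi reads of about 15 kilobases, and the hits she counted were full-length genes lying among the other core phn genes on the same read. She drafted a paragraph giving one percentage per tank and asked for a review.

Her approach is sound, and the percentages can be reported.

A phnJ count deserves suspicion when it comes from short reads. A fragment of 30 to 40 amino acids may resemble the reference while belonging to a protein that does something else, and such matches can swamp a rare pathway. With those data, a reviewer should ask for separate counts of phnI, phnJ and phnM, and for agreement in their levels, lineages and trends.

Her hits are whole genes, each seen alongside its partners on one DNA molecule. The ambiguity of a short fragment does not arise, so separate partner searches are unnecessary. The ordinary calculation applies, and her methods paragraph should set it out as follows.

1. Filter the reads from both tanks with the same quality and length settings.

2. Find the reads that contain phnJ in its operon, and calculate coverage as aligned bases divided by gene length.

3. Calculate coverage for several universal single-copy genes. Apply equivalent requirements for completeness and flanking sequence, so that losses at read ends affect marker and reference genes alike.

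4. Divide phnJ coverage by its mean copy number in carrier genomes, which is usually close to one.

5. Divide that value by the mean single-copy coverage, and multiply by 100 to express it as a percentage of cells.

6. Give the number of supporting reads and an interval for each tank. Relative counting error is roughly one divided by the square root of the read count, so a small difference based on few molecules should be described as unresolved.

The conclusion should say that these cells carry the pathway, since DNA does not show whether they are using it. With that wording, the paragraph is ready to go into her report.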